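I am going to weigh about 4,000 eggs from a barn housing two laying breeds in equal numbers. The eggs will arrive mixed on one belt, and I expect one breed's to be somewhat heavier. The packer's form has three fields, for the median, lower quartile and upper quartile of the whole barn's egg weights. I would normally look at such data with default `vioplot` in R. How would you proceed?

Read the median and quartiles from the inner box of `vioplot(weight)`, as you normally would. The default outline does merge two equal Gaussian groups about 2.5 within-group standard deviations apart, so anyone counting peaks needs a dip test and a different plot. Your packer asks only for three quantiles of the pooled eggs, and the box gives those correctly however many peaks the breeds produce. Take the central dot as the median and the box ends as the quartiles, print the digits with `quantile(weight, c(0.25, 0.5, 0.75))`, and fill in the form.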